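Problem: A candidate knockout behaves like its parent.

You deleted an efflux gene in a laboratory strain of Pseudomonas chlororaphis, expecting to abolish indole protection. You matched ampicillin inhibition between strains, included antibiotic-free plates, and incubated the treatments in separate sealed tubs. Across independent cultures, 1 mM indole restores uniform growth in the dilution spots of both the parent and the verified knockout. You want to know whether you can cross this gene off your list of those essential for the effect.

Yes, you can cross it off using the plates you have.

Testing a single indole concentration causes trouble when a mutant appears unprotected. Mutations can raise or lower the amount of indole needed, so the parent's dose may miss a response that still exists. In that event, you would test a range of indole concentrations at each strain's own antibiotic dose before declaring the gene essential.

Your knockout is protected at the standard concentration, and the effect repeats. Protection therefore occurs without the gene, and nothing found at another concentration could undo that observation.

Finish the ordinary analysis. For each strain, divide the viable count on ampicillin by the count on the matching antibiotic-free plate, once with indole and once without. Take log10 of each fraction and subtract the indole-free value from the indole value, using detection limits for empty spots. Report the replicates and state that the gene is not strictly required under these conditions. This leaves open whether it makes a partial contribution, which is a separate question. Move on to your next candidate.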